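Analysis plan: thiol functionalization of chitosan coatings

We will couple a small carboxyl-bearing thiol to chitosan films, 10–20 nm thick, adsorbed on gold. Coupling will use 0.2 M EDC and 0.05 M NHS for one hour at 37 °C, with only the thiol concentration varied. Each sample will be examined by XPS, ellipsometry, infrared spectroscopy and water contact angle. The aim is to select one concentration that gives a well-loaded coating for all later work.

Conditions will be screened for film integrity before any are ranked by sulfur. Excess thiol appears to displace adsorbed chitosan and bind the gold, so the sample richest in sulfur may have lost the most coating.

1. We will cover 0.4–20 mg/mL, alongside buffer-only, EDC/NHS-only and thiol-only controls. The last helps distinguish adsorption from grafting. Each complete mixture must be near pH 6.5, since acid dissolves chitosan.

2. Dry thickness below the buffer-only control will count as film loss. A shortfall against only the EDC/NHS control will not, as it may reflect fewer EDC adducts.

3. Au 4f will be included in every composition. Intact films should show no more than roughly half an atomic percent. An increase accompanied by thinning will be classed as detachment.

4. High-resolution S 2p spectra will be fitted for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV.

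5. Either film loss or thiolate will exclude a condition. This is the decisive rule, because thinning and rising gold can precede detectable thiolate. Excluded samples will receive no degree of substitution, since even their remaining sulfur may not be on chitosan.

6. For eligible samples, loading will be calculated as total sulfur × the 164 eV area fraction. We will select the lowest concentration on the plateau.

7. That coating must retain its thickness and thiol after a week in phosphate-buffered saline at 37 °C.

Nitrogen, amide bands and contact angle will be descriptive only, because EDC/NHS alone changes all three. The displacement mechanism is inferred from limited evidence, and sulfur on intact films may approach the detection limit, so we will confirm our selection on independently prepared films.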